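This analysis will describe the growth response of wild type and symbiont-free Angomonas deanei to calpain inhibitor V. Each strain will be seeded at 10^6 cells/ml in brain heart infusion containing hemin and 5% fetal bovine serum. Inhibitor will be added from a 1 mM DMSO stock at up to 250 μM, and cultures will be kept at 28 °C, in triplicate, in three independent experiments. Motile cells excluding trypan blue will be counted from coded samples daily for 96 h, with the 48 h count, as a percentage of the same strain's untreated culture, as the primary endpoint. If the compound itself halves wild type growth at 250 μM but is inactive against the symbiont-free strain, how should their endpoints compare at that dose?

Let's follow a cell into the top-dose culture. To reach 250 μM from a 1 mM stock, we dilute only fourfold, so a quarter of the liquid around that cell is DMSO, about 3.5 M. Within seconds it loses water. Over the next minutes DMSO enters, water follows, and its membranes and proteins are disrupted. Nobody washes it, so it sits in that solvent at 28 °C for two days before the count that matters.

Could the solvent effect be small enough to leave a twofold drug effect visible? Cultured trypanosomatids generally tolerate roughly 1% DMSO, and growth suffers at a few percent. At 25%, we expect cells to stop swimming and die, with or without a symbiont. We have also diluted the medium by a quarter, but that is minor by comparison.

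Meanwhile, a cell in the untreated culture meets no solvent and divides normally. Normalizing to that culture therefore assigns all the DMSO damage to the inhibitor. A matched vehicle control would expose the problem, but it could not rescue the measurement, because it too would have almost nothing alive to count.

So although the compound alone would give 50% for wild type and 100% for the symbiont-free strain, we should expect both endpoints to be near zero, hiding the difference. We need a stock of about 50 mM, solubility permitting, to give 0.5% DMSO at the top dose. We then match that solvent level at every dose and normalize each strain to its own vehicle control.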